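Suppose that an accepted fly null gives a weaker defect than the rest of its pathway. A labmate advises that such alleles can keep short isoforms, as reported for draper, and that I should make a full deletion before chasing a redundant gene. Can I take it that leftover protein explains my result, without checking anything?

No, you cannot. Consider how each observation is produced.

A mutation damages one part of a gene, and coding sequence elsewhere may still be translated. Thus the frameshift drpr^CR1 loses full-length Draper but keeps short forms. The promoter deletion drpr^Δ5 gives bands of matching size in adult heads, although these might be cross-reaction. Both stain negative, so staining cannot prove absence.

To explain a mild defect, however, protein must be both present and active. That second link is unproven even for draper, where Δ5 has strong defects. Your gene needs a test for each link.

Presence is tested by blotting your tissue and stage beside wild type and, if available, a confirmed protein null.

Activity is tested through dose. A homozygote has two copies of the allele, while a fly carrying it over a deficiency has one. If the allele does useful work, halving it can worsen the defect, although no change does not rule activity out.

Run the blot and score both genotypes with wild type. If the defect worsens, make the deletion, verify protein loss and score it first.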